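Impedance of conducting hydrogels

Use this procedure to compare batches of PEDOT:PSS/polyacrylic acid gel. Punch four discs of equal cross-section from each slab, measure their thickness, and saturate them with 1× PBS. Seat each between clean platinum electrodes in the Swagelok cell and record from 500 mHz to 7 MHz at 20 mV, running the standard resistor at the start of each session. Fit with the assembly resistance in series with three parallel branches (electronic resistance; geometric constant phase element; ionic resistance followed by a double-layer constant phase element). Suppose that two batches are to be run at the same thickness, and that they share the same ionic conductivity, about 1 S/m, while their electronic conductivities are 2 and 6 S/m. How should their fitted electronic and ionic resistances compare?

Electrons pass between the platinum and the PEDOT network at all frequencies, whereas ions are blocked at the electrodes and contribute only when the signal is fast enough to pass through the double layer. After the assembly resistance is subtracted, the low-frequency plateau therefore gives the electronic resistance, and the high-frequency plateau gives the electronic and ionic resistances in parallel. Each resistance equals thickness divided by the product of conductivity and area.

A circuit with this many parameters could fit well while dividing the current wrongly. That would be a serious risk if one path carried so little current that the plateaus merged, or if the assembly resistance rivalled that of the gel. Here, ions supply one third of the high-frequency conductance in one batch and one seventh in the other, so both steps are readily measurable. For illustration, discs 1 mm thick and 0.25 cm² in area would fall from 20 to 13.3 Ω and from 6.7 to 5.7 Ω. Clean metal connections typically add only a fraction of an ohm, which can be fixed in the fit at the shorted-cell value. The two plateaus then determine the two resistances.

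**The 2 S/m batch should have about three times the electronic resistance of the 6 S/m batch, and their ionic resistances should be about equal.** For the example discs, expect electronic resistances of 20 and 6.7 Ω, with an ionic resistance near 40 Ω in both.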